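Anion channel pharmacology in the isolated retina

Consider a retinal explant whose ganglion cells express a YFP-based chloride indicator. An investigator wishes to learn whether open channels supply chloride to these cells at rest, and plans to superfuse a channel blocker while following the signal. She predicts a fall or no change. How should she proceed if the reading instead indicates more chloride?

Repeat the application in low external chloride before dismissing the reading. Blocking channels does not guarantee less chloride: in hippocampal cultures, NPPB increases the resting signal. Its dependence on bath chloride rests on a few cells in which pH went unmeasured. For retina, a true increase is a possibility to test.

Substitute gluconate to reach 8 mM chloride, establish a fresh vehicle baseline, and give the same dose. Investigate pH and optical interference if the increase survives, and record it as probably chloride if it is lost.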